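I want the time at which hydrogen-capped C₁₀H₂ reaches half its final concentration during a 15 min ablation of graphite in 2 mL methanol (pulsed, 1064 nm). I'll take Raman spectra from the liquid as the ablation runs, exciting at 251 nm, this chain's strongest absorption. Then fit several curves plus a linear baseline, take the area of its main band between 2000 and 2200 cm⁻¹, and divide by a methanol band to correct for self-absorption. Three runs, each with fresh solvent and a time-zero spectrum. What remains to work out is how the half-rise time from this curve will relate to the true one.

Using a solvent band as an internal standard works best in clear, stable solutions where both bands are attenuated equally. Your liquid darkens as ablation proceeds, but losses at 251 nm, and most losses from bubbles, cancel in the ratio. The outgoing wavelengths differ, at about 265 nm for the polyyne and 258 or 271 nm for methanol, so other products can absorb them unequally. Only a change in that imbalance distorts the timing. With shared attenuation of the excitation and products accumulating in roughly steady proportions, it should be modest.

The method also needs a distinguishable band. Other chains scatter in this window, but resonance favours C₁₀H₂, and neighbouring lengths lie tens of wavenumbers away, which your fit should separate.

Finally, the analyte must survive the probe. Polyynes can photolyse, but ablation mixes a small illuminated volume into 2 mL, so appreciable loss is unlikely at low UV power. A steady signal after ablation stops would confirm this.

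Your half-rise time should approximately match the true one, within the acquisition interval and a modest reabsorption error. Read it where the ratio, after subtracting time zero, reaches half its 15 min value. The constant resonance enhancement cancels.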